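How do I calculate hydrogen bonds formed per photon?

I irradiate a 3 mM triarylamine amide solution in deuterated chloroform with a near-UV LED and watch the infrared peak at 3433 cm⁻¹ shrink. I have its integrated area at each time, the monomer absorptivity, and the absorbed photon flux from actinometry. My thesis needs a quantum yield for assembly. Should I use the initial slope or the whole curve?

Most people would calculate α = 1 − A/(cℓε) from the band area, total concentration, path length and integrated monomer absorptivity, then plot it against absorbed photons. Neither the slope nor the whole curve gives your yield, because α is now only an upper bound on bonding.

Your LED oxidises the triarylamine in that solvent. The radical cations appear to form mixed-valence aggregates with neutral molecules, so each can remove several molecules' worth of free N–H signal. You could mistake this for efficient assembly even after subtracting the radicals.

Measure a dark spectrum immediately before exposure. Multiply the rise in α by the moles of N–H groups, divide by the moles of photons absorbed, and label the answer "at most". The true yield could be zero.

To show that it is not, you need growth at 3290 and 1655 cm⁻¹ beyond a matched dark control, supported by prompt scattering. Growth near 3200 and 1566 cm⁻¹ points to oxidised species. That assignment is mainly kinetic, so check that your 1566 cm⁻¹ band tracks EPR and the 820 nm absorption.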